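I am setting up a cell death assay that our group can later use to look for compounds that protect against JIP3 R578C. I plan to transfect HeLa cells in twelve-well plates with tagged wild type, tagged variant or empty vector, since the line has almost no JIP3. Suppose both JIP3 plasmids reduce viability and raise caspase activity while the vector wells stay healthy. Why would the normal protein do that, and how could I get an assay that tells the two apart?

Both proteins cause apoptosis when transiently overexpressed in HeLa cells. The wild-type effect depends on JIP4, a paralog that these cells express. Knocking down JIP4 lessens or abolishes it and leaves R578C toxic, so similar killing in your first comparison would not mean that the variant is benign.

That dependence is known, but its explanation is not. JIP3 and JIP4 may add up to excessive activity. Alternatively, R578C may have a stronger form of the same toxic activity, with knockdown taking only wild type below the threshold for death.

The following plan costs an extra transfection and doubles your conditions.

1. Blot your HeLa stock for JIP4.
2. Lay out vector, wild type and R578C under both control and JIP4 siRNA, with extra wells for lysates.
3. Seed the cells at 70% confluence.
4. The next day, transfect 7.5 nM siRNA using RNAiMAX.
5. After 24 hours, transfect 1 µg/mL plasmid using Lipofectamine 2000. Leave it on overnight, then allow 24 hours of recovery.
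6. Measure viability and caspase-3/7 activity. Divide each value by that of vector given the same siRNA, so that effects of the siRNA alone are not credited to JIP3.
7. Blot to confirm JIP4 knockdown and equal construct expression under both siRNAs. Otherwise, apparent rescue could simply reflect less protein.

If both constructs respond alike, or knockdown makes vector cells sick, move to inducible or endogenous expression before judging the variant. A workable confirmation at endogenous levels is to compare patient-derived cells with corrected controls, then ask whether lowering JIP3 with antisense oligonucleotides rescues them.

If only wild-type toxicity is relieved, repeat with a second JIP4 siRNA. When that agrees, treat the result as support for a toxic gain of function and build the knockdown into your compound assay.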